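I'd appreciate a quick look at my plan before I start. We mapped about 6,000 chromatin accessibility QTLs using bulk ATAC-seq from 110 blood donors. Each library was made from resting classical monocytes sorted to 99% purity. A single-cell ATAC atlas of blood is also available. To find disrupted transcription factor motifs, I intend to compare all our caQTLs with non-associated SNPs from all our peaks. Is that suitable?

Yes, go ahead. A pooled comparison loses sensitivity when samples contain several cell types, because a factor active in just one is diluted by caQTLs and nonfunctional matches in the others' regions. That situation calls for testing within each cell type's regions. Your libraries come from one sorted population in one state, so your peaks already are that cell type's regions. Splitting them with the atlas would mostly shrink your counts and add tests.

Use all caQTLs as foreground and tested, non-associated SNPs in your peaks as background, matching on GC content and allele frequency if these differ. For every motif, subtract the less accessible allele's score from the more accessible allele's. Treat an absolute difference above 2 as an alteration, and see whether nearby cutoffs agree.

Run one Fisher's exact test per motif, correct across motifs and group the redundant ones. Summing the signed differences over caQTLs will link each motif to opening if positive or closing if negative. Confirm the leading candidates with monocyte binding or perturbation data.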